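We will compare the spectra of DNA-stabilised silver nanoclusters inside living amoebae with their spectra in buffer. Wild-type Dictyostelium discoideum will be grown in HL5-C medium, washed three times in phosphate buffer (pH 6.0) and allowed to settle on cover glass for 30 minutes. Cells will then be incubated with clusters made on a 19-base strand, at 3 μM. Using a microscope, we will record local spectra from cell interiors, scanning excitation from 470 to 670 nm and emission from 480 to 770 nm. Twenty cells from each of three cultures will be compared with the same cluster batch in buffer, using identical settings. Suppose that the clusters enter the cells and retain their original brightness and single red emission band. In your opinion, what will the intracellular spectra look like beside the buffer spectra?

Let's draw the buffer map first: one red emission island. We have assumed that this survives inside cells, so the question is what else shares the focal volume.

The easily overlooked ingredient is HL5-C. Its peptone and yeast extract are fluorescent, and amoebae drink it into their endosomes. Three washes remove the outside medium, but clearing the inside takes roughly an hour or more, so 30 minutes of settling leaves some behind unless the cluster incubation is long. Cellular flavins remain regardless. Both absorb near 470 nm and emit broadly around 510–550 nm, within our scan.

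Is that enough to see? Clusters can be much brighter per molecule, but 3 μM outside need not mean 3 μM inside, and usually only some strands carry an emitter. Flavins, at roughly tens of micromolar, plus retained medium could rival them under blue excitation. Under yellow or red excitation, the clusters should dominate. Phosphate buffer and clean glass should contribute little, and identical settings cannot cancel a background present only in cells.

So we expect the same red band, at an intensity set by uptake, plus a broad green feature at the shortest excitation wavelengths that the buffer lacks. It could pass for a second, oxidised cluster species even though the clusters have not changed. We should record identically handled cells without clusters and subtract their spectral shape before assigning any new peak. A few hours in low-fluorescence medium beforehand will reduce the background.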